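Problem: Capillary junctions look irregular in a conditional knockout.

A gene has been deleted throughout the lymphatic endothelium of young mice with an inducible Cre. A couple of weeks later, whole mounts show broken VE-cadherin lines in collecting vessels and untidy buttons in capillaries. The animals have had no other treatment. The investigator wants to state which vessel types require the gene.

Possible cause: The capillaries may be reacting to damage in the collectors they drain into. Severe collector disruption can disorder buttons within two weeks even where the gene remains intact. Reading each defect as a local requirement therefore claims more than this experiment shows.

What to do:

1. Map recombination with a reporter for every driver, using your own tissue and induction age.

2. Assign segments by blind ends, valves and place in the network. LYVE1 alone is unreliable because it can appear on mutant collectors.

3. Note for each segment whether it lost the gene and whether it empties into a damaged vessel. Take controls from equivalent segments in tamoxifen-treated littermates, since even unrecombined capillaries in mutants may be abnormal.

4. Sort collector junctions into linear, thick or reticular, jagged, and discontinuous classes, and compare proportions per animal. In capillaries, where gaps are normal, compare button length, spacing and orientation with control ranges.

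5. Run the key test with a driver that damages collectors but spares capillaries. Pdgfb-CreERT2 at three weeks is a candidate for ear skin, although it also targets blood vessels. If buttons still deteriorate, the original knockout cannot establish a capillary requirement, though one remains possible. If they stay normal despite comparable collector damage, the indirect route is less likely. Demonstrating a local role takes sparse or capillary-restricted deletion with healthy collectors.

6. Before accepting a secondary effect, verify that the affected capillaries are unrecombined, that collector damage appears earlier, and that an injected tracer drains poorly.

Limits: Support for this effect comes from images of juvenile ear skin. The share of junctions affected is unknown, conversion to zippers has not been shown, and reduced flow is only a plausible cause. With mild collector defects or adult induction, establish the outcome and timing yourself.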